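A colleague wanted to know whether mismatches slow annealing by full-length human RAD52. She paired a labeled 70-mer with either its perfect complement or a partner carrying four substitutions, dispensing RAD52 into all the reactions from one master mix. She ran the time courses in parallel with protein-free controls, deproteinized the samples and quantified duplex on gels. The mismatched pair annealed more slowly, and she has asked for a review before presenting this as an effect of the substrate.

Her reading is sound. The concern with RAD52 annealing comparisons arises when the reactions contain different protein preparations, such as wild type and a tail deletion. These may hold unequal shares of open rings and less active closed rings while looking equally pure. Not all groups find both forms, so anyone making that comparison should inspect their stocks by cation exchange and electron microscopy.

Her reactions, however, all drew on one master mix. Whatever assemblies it contained, both DNA pairs received them in the same proportions at the same time. A difference between preparations cannot explain the slower reaction, and fractionating the protein is unnecessary for her question.

She should finish the usual analysis. For each lane, she should divide the duplex signal by the total signal, then estimate initial rates and compare them with the corresponding protein-free rates. She should also confirm that the mismatched duplex survives sample handling. With uncertainty estimated from independent repeats, she can present the rate ratio as the effect of these mismatches under her conditions.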